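The first faint tan in a bacterial culture is the cue to look for homogentisate, the precursor of the pigment pyomelanin. Once the broth is dark, that compound may be undetectable, probably because it oxidises so readily, and the analyst can end up crediting another pathway.

Something comparable happens when monkey blood cells meet inactivated virus. We see their interferon by stopping secretion and staining the trapped protein, but anything already released is invisible. A late block therefore penalises the species whose burst ends soonest. In each case, the evidence leaves while the experiment is still running.

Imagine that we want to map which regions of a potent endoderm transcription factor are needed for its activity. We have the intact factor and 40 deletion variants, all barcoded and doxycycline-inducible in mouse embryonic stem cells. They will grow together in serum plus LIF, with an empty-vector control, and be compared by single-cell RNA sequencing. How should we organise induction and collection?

Notice that we are comparing triggered responses whose traces may last for different lengths of time. Sample such responses late, and you confuse strength with persistence. Cells carrying active variants are our homogentisate, and, like the quicker monkey species, they stand to be undercounted most. We could finish with abundant data on dead variants and too little on working ones to locate any essential region. Nor can we borrow the immunologist's secretion block, because what escapes us is whole cells.

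The timing has to come from knowledge of this system. Potent factors transform expression within 12–24 hours, even with LIF present. Slower division and increased death then thin their cells, so waiting three days selectively costs strong hits. Induce all variants together and collect at about 24 hours. Beforehand, follow the intact factor and empty vector separately at 12, 24, 48 and 72 hours, recording markers, counts and death, to confirm the earliest clear response.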